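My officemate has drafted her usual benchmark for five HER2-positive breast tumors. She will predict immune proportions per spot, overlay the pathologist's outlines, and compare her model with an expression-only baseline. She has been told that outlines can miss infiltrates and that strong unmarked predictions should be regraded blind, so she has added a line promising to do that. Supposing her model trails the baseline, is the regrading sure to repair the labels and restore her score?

No. Regrading recovers real infiltrates among apparent false positives, but it does not yield a complete corrected annotation, and her model could be worse elsewhere on the slide. She is still right to add it. Breast cancer outlines can omit whole infiltrates, and a model that finds them is penalized for being correct.

Her draft needs the actual procedure. Outlined spots stay positive. Candidates are unmarked spots predicted above the third quartile plus 1.5 interquartile ranges. She should pool them with as many random other spots from the same slide and with outlined spots, all as 100 × 100 micron H&E crops. A second pathologist, blind to group, prediction and outline, grades infiltration from 1 (low) to 3 (high). A one-sided Wilcoxon rank-sum test then asks whether candidates exceed the random spots, while the outlined spots show how accepted infiltrates score.

If her model trails, the first thing to try is rescoring both methods with the confirmed omitted regions excluded. She should report that comparison beside the original, and describe any remaining gap as unexplained by those omissions.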